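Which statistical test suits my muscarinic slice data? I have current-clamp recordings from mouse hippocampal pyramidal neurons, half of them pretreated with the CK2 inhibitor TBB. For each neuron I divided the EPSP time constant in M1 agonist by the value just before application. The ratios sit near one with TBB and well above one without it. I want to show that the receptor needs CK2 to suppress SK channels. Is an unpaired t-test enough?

No test on those ratios settles it. TBB alone can stretch decay independently of SK, masking an agonist that still suppresses the channels. Dividing by the pretreated value conceals this. Reports vary, so check whether your TBB neurons started slower in milliseconds.

Then voltage-clamp both groups and record the tail following a 100 ms step from −50 to +10 mV, before and during agonist. Finish with 100 nM apamin and subtract the remaining current from both readings. Divide the corrected agonist current by the corrected baseline. CK2 dependence predicts a ratio nearer one in TBB.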